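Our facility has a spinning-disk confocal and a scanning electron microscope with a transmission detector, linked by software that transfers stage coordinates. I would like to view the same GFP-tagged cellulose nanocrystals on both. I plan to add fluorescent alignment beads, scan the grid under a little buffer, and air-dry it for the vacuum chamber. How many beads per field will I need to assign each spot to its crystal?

Bead registration is the standard choice, but it corrects only shifts shared across the image, and drying moves and clumps crystals independently. Immobilize yours first. Mix the suspension with an equal mass of 2% gelatin, warm at 45 °C for 15 minutes, cool, deposit and blot. Run the confocal promptly with an air objective, then dry and transfer without rewetting. At 1%, gelatin keeps crystals fluorescent, apart and in place, yet visible to transmitted electrons. Your instrument pairing needs its own check, so verify that local spot patterns agree.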